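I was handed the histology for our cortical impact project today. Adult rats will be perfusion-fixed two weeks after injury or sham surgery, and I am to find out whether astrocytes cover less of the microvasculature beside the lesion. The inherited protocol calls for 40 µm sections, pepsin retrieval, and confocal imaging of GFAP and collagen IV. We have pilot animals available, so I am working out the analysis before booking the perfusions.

Most people would threshold collagen IV and measure the GFAP around it. But in this preparation, the most heavily wrapped segments often barely stain for collagen, even in healthy rats and despite pepsin. I would be discarding my best-covered vessels, and the resulting underestimate need not be equal in sham and injured cortex.

So I need a separate vessel label above all. I will pilot a cold-perfused fluorescent dextran–acrylamide cast. Its support is thin and comes from mice, so I must see it run through GFAP-dense stretches and compare GFAP staining against conventionally fixed tissue. I am wary of tomato lectin, which can miss over a third of vessel area in mice, and fluorescent gelatin, which can shrink their GFAP-positive area.

I will build surfaces from the cast alone, measure its offset from clearly apposed processes, and fix that contact distance for both groups. Each rat's coverage will be 100 × surface within that distance of GFAP / total vessel surface. Recalculating on collagen-positive segments will show me how large the bias would have been.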